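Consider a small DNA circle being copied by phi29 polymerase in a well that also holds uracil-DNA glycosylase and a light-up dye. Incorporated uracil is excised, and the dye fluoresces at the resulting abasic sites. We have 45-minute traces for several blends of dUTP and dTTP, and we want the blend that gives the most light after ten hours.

Sites number roughly f × C, where f = dUTP/(dUTP + dTTP) and C is the amount of those nucleotides consumed. Initially C is small, so high f wins. As C grows, sparse uracil also supplies plentiful sites, while dye is finite and crowded labels can quench each other. Early traces therefore cannot establish the final order.

This mechanism is unproven and predicts no exact optimum. Expect high fractions to lead for roughly 100 minutes and those below 2% to finish brighter. Compare 0, 0.5, 1, 2, 10 and 100% at ten hours, subtracting the zero.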